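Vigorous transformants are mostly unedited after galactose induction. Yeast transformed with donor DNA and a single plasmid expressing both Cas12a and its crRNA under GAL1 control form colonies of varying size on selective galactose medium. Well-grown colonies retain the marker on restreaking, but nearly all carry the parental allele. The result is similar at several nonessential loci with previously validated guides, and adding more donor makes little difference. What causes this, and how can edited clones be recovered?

The likeliest cause is selection for plasmids that can no longer cut. If Cas12a and the crRNA each have a GAL1 promoter, which the map will show, the two copies can recombine, probably deleting part of the editing machinery while sparing the marker. These cells grow immediately on galactose, whereas cells with an intact plasmid are slowed by nuclease expression and break repair, so even harmless edits can give small colonies. Picking vigorous colonies therefore enriches for escapers, regardless of locus or donor amount. With a single GAL1 promoter, size is unlikely to predict editing.

To recover edits, plate sparsely, wait four to five days, and genotype eight to twelve small, well-separated colonies with primers outside the donor arms. Purify positives on glucose, sequence them, and check that growth is normal after plasmid loss. Test the explanation by PCR across the expression cassettes from several large colonies, alongside the input plasmid. A shortened product indicates rearrangement. Digest the stock too, since deletions can arise in E. coli.

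The lasting fix is to remove the repeats, for example by expressing the crRNA from SNR52 and using different terminators. Placing the marker between the repeats should also work, provided the deletion then removes it.

If the plasmids are intact, sequence them for inactivating mutations and consider weak or delayed induction. Confirm that the strain is fully Gal-positive, recover transformants in raffinose, and induce in 2% galactose while donor is still present. A no-donor control should show heavy killing relative to a no-crRNA control, though recombined plasmids can still give large colonies there. Incubate at 30 °C, as Cas12a is less active when cooler. Failing that, use a constitutive system or a selectable donor.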